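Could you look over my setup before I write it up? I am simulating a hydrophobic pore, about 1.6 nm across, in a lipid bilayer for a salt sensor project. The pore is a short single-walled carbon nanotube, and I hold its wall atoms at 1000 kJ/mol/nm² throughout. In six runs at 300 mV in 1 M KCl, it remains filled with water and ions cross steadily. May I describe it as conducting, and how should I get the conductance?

Yes, use the runs you have. I would ask you to release the restraints if the wall were made of protein helices, which can shift inward and expel water from a hydrophobic cavity. Holding those still can make a closed channel appear open. Your wall is one covalently bonded cylinder, so the restraints suppress no such gating motion. For each run, divide the net charge transported by both ion species by the elapsed time, then divide that current by 0.3 V. Quote the average conductance with its uncertainty across runs.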